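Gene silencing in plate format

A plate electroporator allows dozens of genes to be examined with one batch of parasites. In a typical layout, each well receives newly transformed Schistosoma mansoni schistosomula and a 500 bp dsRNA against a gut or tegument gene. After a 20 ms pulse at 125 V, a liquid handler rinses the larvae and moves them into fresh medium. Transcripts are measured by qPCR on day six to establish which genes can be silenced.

Reprogram the handler so that the larvae stay in dsRNA for all six days. Give each culture well about 400 worms in 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml dsRNA. The electroporator can be left out.

At this stage, long dsRNA acts mainly through continued soaking, probably because the gut starts ingesting it almost immediately. Rinsing removes that supply. A pulse followed by a thorough rinse lowers gut transcripts by only 0–15% and tegument transcripts by about half, whereas soaking alone usually lowers both by more than 75%. The original layout would therefore make many responsive genes look resistant.

Include irrelevant-dsRNA wells on every plate, and place qPCR primers outside the dsRNA region so that leftover template DNA cannot mask silencing.

The evidence covers few genes and one pulse setting, and results from other laboratories are mixed. Before filling the plates, take one gut gene and one tegument gene through four treatments: soak only, pulse then soak, pulse then rinse, and pulse before adding dsRNA. Give each its own control. The rinsed wells show what your instrument achieves unaided.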